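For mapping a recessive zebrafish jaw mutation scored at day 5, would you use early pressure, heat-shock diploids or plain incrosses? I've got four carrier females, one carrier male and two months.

I would use plain incrosses. You have carriers of both sexes, a quarter of each clutch will be mutant, and two months is plenty for collecting them. Heat shock gives half mutants, but few survivors and background deformities that confuse jaw scoring. Early pressure also causes deformities, and its mutant fraction falls with distance from the centromere. I would keep it for losing the male or needing a quick centromere linkage.

Rotate the male through the females, about twice a week, resting each female one to two weeks. Eight clutches of 100 to 150 should give 200 to 300 mutants. Score at day 5, confirm a few with Alcian blue, and freeze larvae individually, keeping families identifiable.

Sequence pools of 30 to 50 mutants and as many normal siblings at roughly 30-fold coverage, look for a region homozygous only in the mutants, and narrow it with the remaining individuals. Submit the pools by week three to allow for turnaround.

Fin-clip all five parents now, because mapping depends on their having informative polymorphisms. Carriers from a mapping outcross are ideal, but ordinary lab strains usually vary enough for sequencing, and you haven't time to raise another generation. Your single male is the weak point, so freeze some of his sperm once the first clutches are banked.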